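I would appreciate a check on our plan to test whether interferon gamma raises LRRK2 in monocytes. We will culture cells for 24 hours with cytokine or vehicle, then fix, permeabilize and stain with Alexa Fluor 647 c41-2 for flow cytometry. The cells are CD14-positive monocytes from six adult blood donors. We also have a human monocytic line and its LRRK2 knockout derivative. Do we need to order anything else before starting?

The standard approach is to stain endogenous protein and compare it with a negative control, which fails when there is too little protein to rise above background. That is a real risk in wild-type mice, whose cultured macrophages contain roughly a fifth of the human amount. Mouse experiments may therefore need Lrrk2 BAC transgenics alongside knockouts. Your monocytes come from human donors, where native LRRK2 is ordinarily measurable, so proceed with what you have.

1. Confirm specificity by staining the parental and knockout lines together, and titrate the antibody, checking the chosen concentration on donor cells.
2. Split each donor's cells between cytokine and vehicle, and process the pair together with identical instrument settings.
3. Gate on live, single CD14-positive cells. Include a matched isotype control for each condition, because activation can change background and the cell line's background may differ from that of primary cells.
4. Subtract each condition's control median from its LRRK2 median.
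5. Compare the corrected values as six pairs, treating the donor as the unit of replication.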